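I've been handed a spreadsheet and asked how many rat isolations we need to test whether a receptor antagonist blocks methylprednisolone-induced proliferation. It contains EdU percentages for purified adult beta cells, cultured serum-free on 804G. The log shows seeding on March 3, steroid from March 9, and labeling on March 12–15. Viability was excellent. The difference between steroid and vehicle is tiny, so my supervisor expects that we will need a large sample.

Before calculating power, I need a response for the antagonist to block. March 9 was culture day 6, and by then these cells can be perfectly viable yet no longer divide in response to a glucocorticoid. If I put that tiny difference into a formula, I could spend many rats chasing an effect that the schedule removed. I'll mark the sheet inconclusive.

I want a new pilot with the same day 12 finish, but with 1 µM steroid from day 1, refreshed every third day, and 10 µM EdU throughout days 9–12. I needn't worry about using up the response, as ongoing treatment keeps bringing cells into S phase for a fortnight. I'll also request baseline and final live counts.

The timing evidence comes from a single lab, so I'll check it in the same preparations. Sister wells will get steroid on days 1–7 or 6–12, each with a closing 72-hour pulse and vehicle of matching age. If only the early wells respond, timing explains our sheet. If neither does, I'll examine dose, glucose and staining.

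Then I'll size the antagonist experiment from the early-start effect and its variation between isolations.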